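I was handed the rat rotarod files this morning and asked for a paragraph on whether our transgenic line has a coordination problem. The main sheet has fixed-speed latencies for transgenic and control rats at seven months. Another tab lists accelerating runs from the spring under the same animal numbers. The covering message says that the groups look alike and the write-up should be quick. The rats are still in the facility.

The matching animal numbers bother me. These rats learned the rod in spring, and a few runs might let clumsy transgenics catch up at even the fastest speed. The controls had those runs too, but I can't assume they gained as much.

I'll first count each rat's previous trials and note its ages, then plot by trial and sex in case a brief gap was averaged away. What I most need is littermates that have never been on the apparatus, tested at seven months. If we have none, I'll book a rapidly reversing rod for these rats and repeat the fixed speeds that week, so ageing doesn't fool me.

Trouble only in naive rats or during reversals would suggest compensation, though reversals could just be more demanding. Normal results there would reassure me. I'm borrowing from slim evidence in mice, so establishing masking would take randomised training and a genotype-by-training comparison.

Today's paragraph will say that any similarity applies to rotarod-experienced rats, and that a deficit offset by practice remains possible.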